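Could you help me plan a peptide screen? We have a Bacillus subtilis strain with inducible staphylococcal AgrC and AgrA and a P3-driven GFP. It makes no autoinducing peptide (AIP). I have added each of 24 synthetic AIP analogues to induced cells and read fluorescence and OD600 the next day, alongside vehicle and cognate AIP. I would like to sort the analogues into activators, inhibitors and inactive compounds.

You need a competition plate before sorting them, because some peptides that inhibit agr natively activate a B. subtilis reporter when added alone. On Staphylococcus aureus AgrC-I, expect the inhibitor AIP-III to give roughly 70% of the cognate response.

1. Calculate F, the blank-corrected fluorescence per OD600, for uninduced cells, induced cells with vehicle, and induced cells with saturating cognate AIP. Basal AgrA activity can leave only a twofold window. If background is high, check an AgrA-only strain and titrate the inducer, rechecking growth and inhibitor responses.
2. Score each analogue, and several known inhibitors, as (F_sample − F_vehicle)/(F_cognate − F_vehicle). Keep negative values.
3. Test every analogue against cognate AIP, including the brightest ones. A peptide that raises signal alone but lowers it in competition is a partial agonist here and may be an inhibitor natively.
4. Rank by dose–response curves, since one high dose can hide differences.
5. Confirm important calls in a native-species reporter. Most compounds keep their direction, but you cannot assume that direction or size transfers for any particular peptide.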